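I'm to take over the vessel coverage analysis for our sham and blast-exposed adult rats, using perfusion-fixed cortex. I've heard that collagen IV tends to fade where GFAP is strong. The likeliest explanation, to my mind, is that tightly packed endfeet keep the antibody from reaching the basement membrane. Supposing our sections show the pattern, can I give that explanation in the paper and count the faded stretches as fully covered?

No on both counts. The pattern itself is solid: in this preparation, with or without blast, GFAP-heavy lengths of vessel very often carry little or no collagen IV signal, even following pepsin. Blocked access is only my guess at the reason. Nor can I say that the basement membrane is gone.

Scoring faded stretches as fully covered would build that guess into the data. I'd also be finding them by their GFAP, so I'd overlook any that lack both signals. I can't yet even claim that a collagen mask reads low.

What I need is a view of the vessels that depends on neither stain. I'll add an endothelial marker that stays continuous through retrieval, collect z-stacks from both groups, and compare collagen-negative fractions between GFAP-rich and GFAP-poor segments at equal depth and caliber.

For the mask, I'll try that marker first, confirming that GFAP staining is preserved. Mouse tissue gives me reason to be wary of tomato lectin, which labels incompletely, and fluorescent gelatin, which diminishes GFAP area. I'll report the gaps as unexplained and measure their coverage directly.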